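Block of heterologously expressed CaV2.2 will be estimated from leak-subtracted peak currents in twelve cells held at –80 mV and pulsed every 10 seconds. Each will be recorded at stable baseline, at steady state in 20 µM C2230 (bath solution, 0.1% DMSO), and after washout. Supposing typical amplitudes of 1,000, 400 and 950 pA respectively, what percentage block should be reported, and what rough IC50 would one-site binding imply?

Washout returns the current to 950 pA, slightly short of the 1,000 pA baseline. Calcium currents often run down during recording, and any such loss would be counted as block. Here, though, the shortfall is only 50 pA against a 600 pA drop. Taking the average of baseline and washout, 975 pA, as the reference gives 59% block instead of 60%, and even assigning all the rundown to the period before the drug measurement gives 58%. That is too small to matter, and the recovery shows that the inhibition is largely reversible.

Block will therefore be calculated for each cell as 100 × (1 − drug current/baseline current) and reported as the mean of the twelve cells with its confidence interval. The typical amplitudes give 60%.

For one-site binding with complete block at saturation, IC50 equals the concentration multiplied by the ratio of remaining to blocked current, or 20 µM × 400/600. The report will state about 60% block, implying a rough, single-concentration IC50 of 13 µM at –80 mV and 0.1 Hz.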